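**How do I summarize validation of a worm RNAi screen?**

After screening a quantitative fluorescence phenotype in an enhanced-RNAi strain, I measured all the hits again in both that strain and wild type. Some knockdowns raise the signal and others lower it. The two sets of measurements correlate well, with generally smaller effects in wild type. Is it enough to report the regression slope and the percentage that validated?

**Best answer:** Look for genes that switched direction first. A slope treats the enhanced strain as wild type with the volume turned up, and a validation percentage lumps opposite effects together with absent ones. A few large reversals can hide within a good correlation.

Express each effect as log2 of the knockdown signal divided by that strain's empty-vector signal. Plot wild type against the enhanced strain, adding the diagonal and both zero lines. Report retained, weakened, unresolved and reversed hits separately, reserving the last label for two-sided confidence intervals on opposite sides of zero.

Before blaming noise for a reversal, repeat it in stage-matched animals and inspect them for sickness. Next, dilute the RNAi bacteria with empty-vector bacteria in the enhanced strain. Getting the wild-type direction suggests that mild and severe depletion act differently. Failing that, compare knockdown restricted to your scored tissue with knockdown in neurons, which normally resist feeding RNAi.

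These mechanisms are plausible but untested, so get mutant or rescue evidence before stating which way such a gene regulates your phenotype.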